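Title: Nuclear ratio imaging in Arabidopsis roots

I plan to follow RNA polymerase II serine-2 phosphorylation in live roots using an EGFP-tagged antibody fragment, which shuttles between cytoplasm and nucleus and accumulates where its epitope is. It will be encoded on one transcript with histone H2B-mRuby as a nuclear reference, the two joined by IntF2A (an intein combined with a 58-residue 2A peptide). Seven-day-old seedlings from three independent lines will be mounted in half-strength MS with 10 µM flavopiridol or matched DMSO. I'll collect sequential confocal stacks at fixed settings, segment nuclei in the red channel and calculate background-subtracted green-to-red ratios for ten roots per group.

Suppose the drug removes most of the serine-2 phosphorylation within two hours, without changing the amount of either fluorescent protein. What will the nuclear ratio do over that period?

Binding to phosphorylated polymerase holds the probe in the nucleus. As flavopiridol removes that epitope, freed probe redistributes into the cytoplasm, while H2B-mRuby stays on chromatin.

Could incomplete linker cleavage tether the probe to H2B? Most of it would have to remain fused to hide the response, which is unlikely because IntF2A combines ribosomal skipping with intein self-excision. A small fused fraction would add a constant nuclear signal in both groups, slightly reducing the fractional change without reversing it.

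The nuclear green-to-red ratio will therefore fall over the two hours, levelling off above zero because unbound probe still enters the nucleus, while DMSO controls stay roughly steady.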